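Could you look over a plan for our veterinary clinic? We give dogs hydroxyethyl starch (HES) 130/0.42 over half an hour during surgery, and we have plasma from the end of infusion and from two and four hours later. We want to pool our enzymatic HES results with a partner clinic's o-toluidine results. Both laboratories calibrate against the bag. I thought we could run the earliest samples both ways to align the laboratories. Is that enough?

Compare laboratories using ice-cold blank plasma spiked from the bag and processed immediately. Your earliest samples probably already contain altered starch, so aligning on them would erase a real difference. Circulating HES becomes more highly substituted, mostly during the infusion itself, and the enzymatic assay misses substituted glucose. Pool only o-toluidine results, which count all glucose units, including at the peak. In pigs, expect these to run roughly 15–30% higher from the end of infusion through four hours. Dogs may differ, so run both assays at each time to check.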